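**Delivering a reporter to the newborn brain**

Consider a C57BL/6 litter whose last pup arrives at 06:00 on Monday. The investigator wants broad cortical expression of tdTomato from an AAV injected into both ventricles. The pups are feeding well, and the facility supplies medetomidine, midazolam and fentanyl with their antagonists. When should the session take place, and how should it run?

Wednesday between noon and 18:00 is suitable, being comfortably inside the 48-72 hour window. Although younger brains generally allow wider spread, the anaesthetic decides the earliest date. Treatment on Monday or Tuesday would probably kill the whole litter, and pups that wake promptly can still die 12-24 hours afterwards.

With veterinary agreement, give healthy pups medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg subcutaneously in 2.5 µL/g. Allow 5-10 minutes for deep anaesthesia, then inject at most 2 µL per ventricle. Within 30 minutes of induction, administer atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg, providing non-opioid analgesia and warmth. Inspect breathing, colour and milk spots through the first day and night, and daily thereafter.

The cutoff is only roughly known, so follow a few treated pups beside untreated siblings for at least 24 hours before scaling up. Assess coverage in sections, and improve it through capsid, titre or injection sites. Neither smaller doses nor extra nursing is known to make earlier treatment safe.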